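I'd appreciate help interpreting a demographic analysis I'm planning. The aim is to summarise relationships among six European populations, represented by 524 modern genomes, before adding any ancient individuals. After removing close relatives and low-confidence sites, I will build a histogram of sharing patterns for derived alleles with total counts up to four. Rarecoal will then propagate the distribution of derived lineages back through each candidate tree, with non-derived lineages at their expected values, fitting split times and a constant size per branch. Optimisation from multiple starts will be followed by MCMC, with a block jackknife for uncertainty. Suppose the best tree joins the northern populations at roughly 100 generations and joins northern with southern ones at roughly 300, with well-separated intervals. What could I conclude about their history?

I'll follow a rare allele from mutation to fitted date. It arises on one branch and is inherited by that branch's descendants, but migrants can also carry it elsewhere. A tree must explain such sharing through common ancestry, so later gene flow makes splits look younger. That is likely enough in Europe to affect what the dates mean.

Next, sequencing and filtering can lose it, especially as a singleton. That chiefly distorts terminal population sizes, and I'd expect it to rearrange the tree only if calling differed markedly between populations.

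Finally, the likelihood traces it backwards among non-derived lineages whose random number is replaced by an average. That would matter if few remained. With 1,048 starting haplotypes and European population sizes, roughly dozens to hundreds should persist per branch at these depths. Fluctuations are proportionally small and largely average out, so they are very unlikely to erase a threefold contrast.

I would conclude that the northern populations share more recent ancestry with each other than with the southern ones, with effective separation times of roughly 2,900 and 8,700 years at 29 years per generation. Those dates depend on the assumed mutation rate and summarise divergence plus subsequent mixing. The tree is a reasonable framework for placing your ancient individuals.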